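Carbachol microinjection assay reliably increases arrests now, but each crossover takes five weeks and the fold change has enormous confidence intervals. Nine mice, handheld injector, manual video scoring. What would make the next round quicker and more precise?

Check your vehicle counts first. If your cannulas are pontine, implantation plus infusion can leave fewer than one arrest per three hours, and small vehicle counts make ratios explode. Drop per-mouse fold changes and fit raw counts with a negative binomial mixed model, using treatment and period as fixed effects and mouse as a random effect. Report the rate ratio, but lead with the absolute difference, since the ratio stays imprecise until you collect more vehicle events. Try this on your existing nine mice, then simulate from the fit to size the next round.

For speed, use one effective dose against vehicle, each given twice if your infusion limit allows, in ABBA or BAAB order. Sessions three days apart fit into two weeks when mice are recorded in parallel. Check that vehicle counts after carbachol return to baseline. If they are only zero to two throughout, longer recovery, habituation or chocolate in every session may steady the denominator. These are unproven remedies, so pilot them with vehicle.

Replace the handheld injector with a syringe pump and flexible tubing, which may also raise vehicle counts by reducing handling. Deliver your usual volume at about 25 to 50 nL/min and wait two minutes before withdrawal. Track a small bubble in the line to confirm delivery, and fix the start time and scoring window in advance.

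Finally, let ezTrack or similar software flag immobility, then judge only those clips, blinded, after validating against videos you have already scored. If intervals stay wide despite adequate vehicle counts, compare responses with cannula placement, since consistent differences between mice call for better targeting or more animals.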